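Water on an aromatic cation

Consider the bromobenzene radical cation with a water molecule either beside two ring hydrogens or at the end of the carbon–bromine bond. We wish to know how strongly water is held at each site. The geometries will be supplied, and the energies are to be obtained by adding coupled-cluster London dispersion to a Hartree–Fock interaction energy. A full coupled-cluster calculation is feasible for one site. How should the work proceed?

Take the reference energy from unrestricted Hartree–Fock (UHF). In this scheme, called HFLD, dispersion must come from a restricted determinant, either restricted open-shell (ROHF) or built from quasi-restricted orbitals (QROs). It seems consistent to use that determinant's energy as well, but for halobenzene radical cations with water, doing so adds about 0.3 kcal/mol of average error with ROHF and 0.7 with QROs. MP2 favors ROHF for the same complexes, so it is no guide. The reason for UHF's advantage is unknown.

First, calculate at each site

ΔE = E(UHF, complex) − E(UHF, cation) − E(UHF, water) + dispersion(QRO).

Keep the fragments at their geometries in the complex and use its full basis, which supplies the counterpoise correction. Choose TightPNO with TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. The cheaper NormalPNO setup, with TCutPairs = 10⁻⁵ and def2-TZVP(-f), roughly triples the error in comparing hydrogen- and halogen-bonded sites. As precautions, omit pair natural orbital (PNO) extrapolation and go no larger than aug-cc-pVQZ.

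Second, inspect ⟨S²⟩ for both complexes and the bare cation. The ideal doublet value is 0.75, and a deviation above 0.2 is a warning to compute the ROHF and QRO totals too. That figure is uncalibrated. Strong contamination can make UHF the worst reference, although this rests on very little.

Third, compare all three totals at one site with converged canonical or DLPNO-CCSD(T). This is needed even when ⟨S²⟩ is clean. In the DLPNO local energy decomposition, look for a large nondispersive term that the triples fail to offset. HFLD omits both, and changing the reference won't reliably repair a failure to cancel.

Finally, report the UHF-based values if the check shows them accurate enough, or adopt a restricted reference if it is clearly closer. If all three miss, or a large nondispersive term remains uncancelled, treat both sites with full DLPNO-CCSD(T), using basis and PNO extrapolation.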